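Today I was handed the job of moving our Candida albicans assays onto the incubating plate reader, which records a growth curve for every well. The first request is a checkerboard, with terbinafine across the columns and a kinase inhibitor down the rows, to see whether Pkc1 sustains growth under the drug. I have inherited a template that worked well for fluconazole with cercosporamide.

I could simply swap the antifungal, since both block ergosterol synthesis, but a shared pathway doesn't make the inhibitor transferable. Cercosporamide can miss Pkc1's contribution with terbinafine and reportedly rescues hypersensitive mutants from it. Reading the wells more often won't remove interference between their contents. I'll put staurosporine down the rows.

I need twofold steps from roughly 5 to 1,000 ng/mL, plus a zero, so I'll use two plates. The columns must include no terbinafine and some doses that inhibit by less than half. My main comparison will use the highest staurosporine row that retains about 90% growth on its own.

I'll take OD600 at 48 hours and 30°C, subtract blanks, normalize each row to its terbinafine-free well, and compare the concentrations needed for 80% inhibition.

Little is known about these pairings across doses, so I'll scan the grid for wells where adding inhibitor improves growth. A micafungin strip will check activity separately. If sensitization appears, I'll report it as consistent with Pkc1 involvement, pending genetics, because staurosporine hits other kinases too.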